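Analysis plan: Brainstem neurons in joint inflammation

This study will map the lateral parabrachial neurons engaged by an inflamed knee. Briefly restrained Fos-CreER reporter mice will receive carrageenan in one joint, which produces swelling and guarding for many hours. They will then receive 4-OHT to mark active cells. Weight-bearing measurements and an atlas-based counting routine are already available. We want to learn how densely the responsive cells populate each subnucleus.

The main design decision is the interval before 4-OHT. Parabrachial neurons respond to restraint and puncture, so dosing at the customary Fos peak could permanently mix those cells with the ones reporting inflammation. The inflammation lasts much longer, which lets us wait.

Carrageenan and saline groups will each be piloted at two and five hours, beside a baseline group given 4-OHT alone. We will adopt the interval that returns saline close to baseline while preserving a strong carrageenan signal, regardless of which gives the largest count. Five hours is only a starting estimate drawn from formalin and the amygdala. If neither interval qualifies, we will try others.

All animals will have five days of habituation, individual housing around labeling, and the same aqueous drug vehicle. Densities will be measured by side and subnucleus in matched sections, then divided by each animal's primary visual cortex density after confirming that treatment does not affect it. Group comparisons will use mice as replicates, and conclusions from late dosing will concern sustained activity only.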